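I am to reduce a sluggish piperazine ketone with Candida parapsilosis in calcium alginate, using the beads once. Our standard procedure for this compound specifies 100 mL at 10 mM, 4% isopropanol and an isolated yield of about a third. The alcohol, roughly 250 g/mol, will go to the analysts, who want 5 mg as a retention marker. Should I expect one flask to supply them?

I notice a slow reaction inside a support whose ingredients might affect the catalyst. A crosslinker can change how far such a reaction gets, and with this yeast, fresh zinc beads can carry reluctant ketones well beyond calcium ones, for reasons still unsettled. For a single run where yield counted, I would try zinc first.

Could that difference change my answer? The flask holds 1 mmol, so complete reduction would give about 250 mg. A third is roughly 80 mg, and that figure already applies to calcium beads and this very ketone. Even half the usual yield would cover the request eight times over.

Zinc might well give more, but it would only enlarge the surplus. I expect one flask to be ample, and will make the calcium beads as written.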